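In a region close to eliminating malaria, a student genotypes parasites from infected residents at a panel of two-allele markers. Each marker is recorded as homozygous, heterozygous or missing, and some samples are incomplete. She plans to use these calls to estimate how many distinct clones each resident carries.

Blood-stage clones are haploid, so mixtures reveal themselves through heterozygous calls.

**1. Will homozygous samples therefore always get low estimates?**

No. With a generous maxCOI, THE REAL McCOIL's categorical method sometimes assigns them many clones, particularly when missing or minor-allele calls abound.

**2. What should she set?**

She should cap maxCOI at the highest count independent local genotyping credibly supports, keeping the starting value within it.

**3. How can she check this simulation-based advice?**

She should vary both settings. Homozygous samples that jump are artifacts, while capped samples with heterozygosity supporting more clones justify raising the cap.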